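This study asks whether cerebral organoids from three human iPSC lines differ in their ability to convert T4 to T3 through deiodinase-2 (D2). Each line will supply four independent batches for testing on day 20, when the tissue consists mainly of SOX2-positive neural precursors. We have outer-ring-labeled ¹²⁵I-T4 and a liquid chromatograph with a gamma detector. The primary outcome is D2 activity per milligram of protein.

We will measure D2 in sonicates and extract the entire reaction. Medium from living organoids of this age can contain no detectable labeled T3 after a day with tracer, even when the enzyme is active. Precursors may retain the hormone, although that is untested, and their deiodinase-3 (D3) may destroy it. Disrupting the cells removes the need for export, and unlabeled T3 protects the product by competing for D3.

1. Purify the tracer on LH-20 on the assay day.
2. Wash several pools per batch in cold PBS. Harvest exactly on day 20, because activity can change severalfold within days.
3. Sonicate on ice in 0.1 M phosphate buffer containing 1 mM EDTA and 0.25 M sucrose. Save an aliquot for protein measurement, then add dithiothreitol to 20 mM.
4. Prepare 200 µL reactions in this buffer with 50–100 µg protein, about 100,000 cpm tracer, 2 nM T4 and 10 nM unlabeled T3.
5. Incubate with tissue-free blanks at 37°C for 1–3 hours.
6. Add two volumes of cold methanol, centrifuge, dilute the supernatant with 20 mM ammonium acetate, and inject it.

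These starting conditions will be piloted for linear product formation and less than 20% T4 consumption. Labeled iodide and T3 should rise about equally. Conversion should be suppressed by 100 nM unlabeled T4 and largely spared by 1 mM propylthiouracil. If T2 or reverse T3 appears, we will raise the unlabeled T3.

Activity will be calculated as 2 × blank-subtracted fraction of counts in T3 × total pmol T4 ÷ (mg protein × hours), where the two corrects for label lost as iodide. Pools will be averaged into one value per batch, and lines compared at the same T4 concentration. We will report these values as enzyme capacity, since they do not measure hormone production in living tissue.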